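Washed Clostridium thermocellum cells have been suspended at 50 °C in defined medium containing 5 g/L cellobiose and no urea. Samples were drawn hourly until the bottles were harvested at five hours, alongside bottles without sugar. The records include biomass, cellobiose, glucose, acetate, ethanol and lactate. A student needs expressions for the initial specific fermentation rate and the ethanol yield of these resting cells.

The samples reflect resting-cell activity as long as the means of stopping growth has not also stopped fermentation. In this species, nitrogen omission becomes a problem after about 24 hours, when conversion stalls, and longer experiments call for sulfur limitation instead. These bottles were harvested at five hours, well before that point. The ordinary urea-free assay serves, and the data can be used as collected.

Start with the sugar balance. Let C be the fall in cellobiose and G the rise in glucose, both in mmol/L. Two free glucose molecules account for one unfermented cellobiose, so the quantity fermented is C − G/2.

Without growth, biomass B in g/L is approximately constant, which the records can confirm. Cells working at specific rate q for t hours ferment qBt, and therefore q = (C − G/2)/(Bt). Use the early, linear samples for the initial rate.

Ethanol can also come from stored glycogen, so subtract any formed in the sugar-free bottles to obtain the net increase E. The yield is then E/(C − G/2). Label both values with the medium and sampling window.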